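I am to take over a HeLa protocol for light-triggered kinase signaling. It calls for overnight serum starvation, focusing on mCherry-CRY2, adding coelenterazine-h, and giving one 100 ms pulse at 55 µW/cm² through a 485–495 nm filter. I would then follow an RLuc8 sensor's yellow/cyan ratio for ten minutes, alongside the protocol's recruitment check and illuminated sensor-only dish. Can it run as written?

I'll be shining light on a light-producing reaction, and a stimulus that disturbs its own reporter can counterfeit a response. For this enzyme and substrate, the known trouble comes from illumination around 440 nm, possibly because the substrate absorbs there. Cyan sags for up to two minutes, and the ratio climbs as though the kinase were on.

My filter excludes that region. In HeLa cells, 490 nm leaves cyan and the ratio undisturbed even at much larger doses, and a pulse like mine is enough to activate CRY2. I have nothing to add or trim, so I'll run it as written and keep the early frames.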